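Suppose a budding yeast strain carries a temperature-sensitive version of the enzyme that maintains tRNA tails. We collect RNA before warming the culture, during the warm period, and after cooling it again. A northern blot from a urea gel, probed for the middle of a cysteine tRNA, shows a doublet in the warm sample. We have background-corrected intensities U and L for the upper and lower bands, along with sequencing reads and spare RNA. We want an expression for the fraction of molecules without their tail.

Begin with how the signal is made. A body probe binds intact and trimmed molecules about equally, so each band's intensity is proportional to its abundance. The desired fraction is f = trimmed/(trimmed + intact).

If the lower band is trimmed, f = L/(U + L). If the upper band is trimmed, f = U/(U + L). These expressions sum to one, so choosing wrongly turns a true 20% into 80%. The assignment matters more than any refinement of the densitometry.

Next consider what sets position. Mobility depends on both length and shape. Removing CCA shortens a tRNA by only about 4%, and stable hairpins can persist in urea, so a change in shape could outweigh the change in length. That explanation is unproven, but reversal does occur: tailless threonine tRNA from starved Trypanosoma brucei runs above the intact form on 8% polyacrylamide with 7 M urea. This does not predict the order in yeast. It means that we need a measurement that depends on the end itself.

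1. Deacylate the RNA with mild alkali. This frees the 3′ end and removes any band separation caused by charging.
2. Ligate an adapter using a splint that demands the complete tail, and run the product beside a no-ligase control. Only intact molecules should gain the adapter, so the band that is depleted is intact.
3. Probe for leader and trailer regions to exclude a precursor as the remaining band.
4. Count complete, partial and missing tails in the reads, allowing for CCA being absent from the genome. Tailless reads should track the remaining band through warming and recovery. Expect agreement in trend only, because libraries are biased.
5. For further support, run matched transcripts with and without the tail, remembering that they lack native modifications.

When ligation, sequencing and the time course agree, choose the corresponding expression for f. Use intensities from unligated RNA, and exclude tRNA halves from the sum.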